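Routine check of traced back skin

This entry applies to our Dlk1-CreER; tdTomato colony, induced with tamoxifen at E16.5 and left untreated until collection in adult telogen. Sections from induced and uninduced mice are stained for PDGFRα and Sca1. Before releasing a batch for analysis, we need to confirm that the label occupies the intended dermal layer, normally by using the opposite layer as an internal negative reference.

A hurried count across the whole dermis would hide whether the label lies in the correct layer, so score by depth.

1. Confirm the driver. An opposite-layer reference fails with efficient E16.5 Lrig1-CreER induction, which marks upper dermis plus many sheath cells, reticular fibroblasts and occasional Sca1+ cells in fat. This colony carries Dlk1-CreER, whose label should remain in the lower dermis, so the usual check applies.
2. Verify telogen from follicle morphology, because the expectation is for that stage.
3. Outline upper and lower dermis with the red channel hidden, so that signal cannot bias the boundary. Use Sca1 to support lower dermal identity, as adults lack Dlk1 protein.
4. Divide tdTomato+ PDGFRα+ cells by all PDGFRα+ cells per layer and mouse, which corrects for differing cell densities.
5. Inspect the uninduced sections, since they reveal recombination without tamoxifen.
6. Release the batch if label is deep and both papillary dermis and uninduced skin are essentially negative. Investigate substantial papillary signal, because this driver should not produce it.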